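How much does abundance prove? After antibiotics and a faecal transfer, mice regain normal numbers of gut bacteria days before they acquire the donor's community. Numbers recover even with no transfer at all. A measurement of an undemanding prerequisite can thus look perfect while the demanding outcome remains unachieved.

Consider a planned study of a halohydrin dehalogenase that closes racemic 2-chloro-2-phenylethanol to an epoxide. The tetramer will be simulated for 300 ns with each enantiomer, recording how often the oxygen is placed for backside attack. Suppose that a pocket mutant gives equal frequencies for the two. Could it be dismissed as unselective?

These frequencies also measure a prerequisite, and leave the subsequent hurdle untested. Well-placed conformations are the bacterial numbers, and successful ring closure is the established community. The attacked carbon bears a phenyl group, so equally common conformations might face very unequal barriers. Unlike bacterial load, a ratio of two such counts can understate success as well as exaggerate it, and a useful catalyst could be thrown away.

Bulky or conjugating substituents on reacting atoms can reduce these predictions to guesswork, probably because the decisive contacts and orbital overlap belong to the transition state. This happens in epoxide hydrolase, and should be checked in the dehalogenase using variants of known, opposite preferences.

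Meanwhile, keep the mutant. Build a cluster of some 300–350 atoms covering substrate, catalytic residues and pocket, and locate each enantiomer's ring-closing transition state by density functional theory. Confirm that this method assigns the known variants correctly. A gap exceeding their errors would predict selectivity, while a smaller one leaves the question open.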